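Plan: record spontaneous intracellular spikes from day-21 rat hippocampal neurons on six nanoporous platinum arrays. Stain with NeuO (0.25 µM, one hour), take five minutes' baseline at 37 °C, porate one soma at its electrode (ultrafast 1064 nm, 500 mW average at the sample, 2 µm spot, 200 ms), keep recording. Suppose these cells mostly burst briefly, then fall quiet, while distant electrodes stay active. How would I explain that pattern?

My first question is how much energy reaches the electrode. Delivering 500 mW for 200 ms gives 100 mJ, and a 2 µm spot makes the average intensity roughly 16 MW/cm². Cells alone absorb weakly at 1064 nm, but nanoporous platinum absorbs strongly, which is why gentle poration on such surfaces should need only milliwatts or so.

Could the laser injure the neuron enough to explain the silence? Even if only a tenth of the light is absorbed, I have 50 mW entering a micron-sized region. I roughly estimate a rise of hundreds of degrees or more, depending on how well the substrate conducts heat, and tens of degrees would already be harmful. I would expect boiling, membrane rupture and possibly ablation of the platinum. A large leak would depolarise the cell and trigger a burst, followed by sodium channel inactivation, calcium overload and loss of its ion gradients.

I also wonder whether the pores simply reseal. That should turn intracellular-like spikes back into smaller extracellular ones, so it would not explain silence at an electrode that detected spikes during baseline. NeuO toxicity or general culture decline fits poorly too, because the distant neurons share the stain and medium and keep firing.

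I would therefore explain the pattern as an injury discharge followed by depolarisation block and probably death of the targeted neuron, perhaps with electrode damage. The burst is not spontaneous activity, and the distant electrodes show only that the damage is local. I would check exposed sites with propidium iodide, microscopy and electrode impedance. Then I would verify the power at the sample and titrate upward from about 1 mW with exposures of around 10 ms, accepting the lowest dose that gives intracellular-like spikes while preserving baseline firing.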